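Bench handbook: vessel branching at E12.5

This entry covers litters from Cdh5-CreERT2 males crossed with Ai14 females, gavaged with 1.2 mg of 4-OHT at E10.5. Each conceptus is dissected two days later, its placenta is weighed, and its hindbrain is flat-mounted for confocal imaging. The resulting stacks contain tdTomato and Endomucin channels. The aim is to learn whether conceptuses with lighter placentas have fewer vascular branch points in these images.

1. **Note which tissue was imaged.** In placental sections, this driver and pulse also label sinusoidal giant cells and syncytiotrophoblast I, making maternal spaces resemble fetal vessels. Here the placenta supplies only a weight. The hindbrain contains no trophoblast, so trace tdTomato as usual, without syncytial stains.

2. **Select matching regions and depths.** Branching varies across the hindbrain, so inconsistent sampling could create a false difference. Hide placental weights from the scorer.

3. **Segment the connected red network.** Use one thresholding rule throughout and discard isolated cells, which may be labeled blood progeny.

4. **Check coverage against Endomucin.** Divide double-positive vessel length by total Endomucin-positive length. Patchy recombination can break a continuous vessel into apparent fragments, so use Endomucin where coverage is poor.

5. **Skeletonize the network and count junctions.** Divide by the area sampled so that differently sized fields are comparable.

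6. **Relate branching to placental weight.** Use one mean per embryo and account for litter and developmental stage, since both can influence the two measurements.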